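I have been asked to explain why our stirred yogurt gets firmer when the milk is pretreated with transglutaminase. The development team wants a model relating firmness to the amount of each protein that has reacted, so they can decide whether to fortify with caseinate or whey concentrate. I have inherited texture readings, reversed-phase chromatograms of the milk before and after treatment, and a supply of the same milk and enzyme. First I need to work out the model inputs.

Protein that has been cross-linked is still in the sample, and it may elute where something else is being measured. That is the probable reason whey peaks can rise in treated milk even as whey monomers disappear. Casein is so abundant that a small share of its products could cover a real whey loss. If I fed those areas into the model, I might credit all the firmness to casein and recommend the wrong powder.

I need inputs checked by another kind of separation.

1. I will prepare milk at 0, 1, 2 and 3 U/g protein, incubating and inactivating every portion identically. An unheated portion will show what heat alone does.

2. I will express each whey peak relative to the heated portion without enzyme. Since no new whey protein can form, anything above one by more than repeatability means interference. A value of one could just be loss and overlap balancing.

3. The deciding step is non-reducing SDS-PAGE of the whole series on a 4–20% gradient, beside milk protein standards. If whey monomers weaken as dose rises, they have been modified, however good the chromatograms look. The model needs percentages, so I must calibrate the densitometry. Remaining bands will tell me nothing certain about folding.

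4. For a bulk cross-check, I will remove casein and denatured whey at pH 4.6, filter at 0.45 µm and measure Dumas nitrogen. After allowing for dilution and non-protein nitrogen, I will multiply by 6.38 and divide treated by control. This pools all soluble proteins, including any soluble cross-linked ones, so the filtrate gets a gel lane too.

I can still take casein conversion from HPLC. I cannot simply correct its whey values, because the interfering species and the size of the bias are unknown. Our process may really spare whey, but I will enter zero loss only if the independent measurements are precise enough to justify it.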